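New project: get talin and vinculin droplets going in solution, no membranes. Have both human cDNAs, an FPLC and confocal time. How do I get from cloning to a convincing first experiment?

Plan around autoinhibition, because the two wild-type proteins will probably stay mixed. I would use full-length talin, preferably talin-2, with full-length vinculin N773A/E775A/K944Q/R945Q/K1061Q. This disrupts both of vinculin's head-tail contacts, letting it link closed talin in low salt with crowder. The familiar N773A/E775A weakens only one, so expect it to need help opening talin. Clone wild-type vinculin too as a control.

Express His-tagged constructs in BL21(DE3) overnight at 18 °C. Purify by nickel affinity, ion exchange and size exclusion, using Superose 6 for talin and Superdex 200 for vinculin. Talin clips easily, so work cold with protease inhibitors. Label a portion of each with different dyes and freeze concentrated aliquots.

Start in 20 mM HEPES pH 7.5, 50 mM KCl, 1 mM DTT and 0.25% methylcellulose, counting salt from the stocks. Spin the proteins first, then mix 1 to 8 µM of each, about 5% labelled. Image on PEG-passivated glass over an hour at room temperature, looking near the coverslip where droplets settle.

A convincing result is round droplets containing both proteins that fuse, recover after photobleaching and dissolve on dilution or added salt. Leave out each component in turn, and check unlabelled protein too. Adding A50I to the mutant vinculin blocks talin binding and should abolish droplets.

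If everything stays clear, check the vinculin construct and lower the salt. Then open talin with an integrin beta1D tail peptide, titrated from equimolar to a large excess, or weaken its head-rod contact (E1772A in talin-2). Talin and peptide can condense without vinculin, so include that control. If you get irregular clumps, reduce protein or crowder.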